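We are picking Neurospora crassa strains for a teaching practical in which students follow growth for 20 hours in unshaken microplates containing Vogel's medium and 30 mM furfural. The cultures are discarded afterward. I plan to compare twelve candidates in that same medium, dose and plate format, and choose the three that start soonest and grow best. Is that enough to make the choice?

Yes. Microplates become a risk when normal growth in them is taken to rule out furfural sensitivity generally, since some defects appear on agar alone. Your students will use only the first 20 hours in those very wells, so your assay measures exactly the trait you need. Poor colony extension would not alter your selection. Run replicate wells with equal conidial inocula, read them regularly against blanks containing 30 mM furfural, and record lag and final absorbance. Pick the best three directly from those curves.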